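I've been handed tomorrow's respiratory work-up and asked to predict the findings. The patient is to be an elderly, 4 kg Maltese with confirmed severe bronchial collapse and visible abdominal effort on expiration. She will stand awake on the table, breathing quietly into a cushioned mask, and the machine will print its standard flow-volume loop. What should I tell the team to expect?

That printout advances only when something is moved. With any record of that kind, a fast phase spreads across the page and a slow one bunches up at the edge, so width tells me nothing about how long either took.

Obstruction makes me think of a low peak and a scoop, but dogs like her tend to behave differently. Most of the breath leaves promptly, probably driven by the abdomen, and the little that remains takes about three quarters of expiration. The quick part will fill her loop. It may well be unscooped, and the team could take that as evidence that her breathing is hardly affected.

I'll tell them to expect a spike followed by a long, low tail, and to export the raw signal so that we can see it against time. On the flow-time plot I'll rule a line at 25% of peak. I expect her to fall beneath it early and stay there for over half of expiration. Remaining volume against time should drop steeply and then level off. I'll take medians over five to ten steady breaths, ending each at the next sustained inspiration so that noise crossing zero doesn't clip the tail.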